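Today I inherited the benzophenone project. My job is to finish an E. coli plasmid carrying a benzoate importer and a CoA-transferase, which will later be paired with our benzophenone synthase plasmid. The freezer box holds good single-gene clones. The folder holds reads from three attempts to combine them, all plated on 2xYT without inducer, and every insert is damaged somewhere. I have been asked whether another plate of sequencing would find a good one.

I doubt that it would. Each gene is tolerated alone, so I should ask what they do together. They make benzoyl-CoA, which E. coli cannot metabolize. I can't assume that the promoter is silent or that 2xYT is free of benzoate derivatives. A trickle into a dead end could exhaust the free CoA, leaving only mutants for me to pick.

What I need is an outlet on this same plasmid. Benzophenone synthase releases CoA and uses malonyl-CoA, which the host makes. It needn't be fast to handle a trickle. I'll put it beside the transferase first and bring in the importer last, so no intermediate carries the unprotected pair. I can accept a longer insert and a duplicate synthase gene.

Afterward I'll assay thioester formation and compare growth against an importer-free control over a benzoate series, both induced and uninduced, because a dead gene would also give healthy colonies.

CoA depletion is still my inference. Plating the old assembly on defined medium alongside 2xYT would help me check it.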